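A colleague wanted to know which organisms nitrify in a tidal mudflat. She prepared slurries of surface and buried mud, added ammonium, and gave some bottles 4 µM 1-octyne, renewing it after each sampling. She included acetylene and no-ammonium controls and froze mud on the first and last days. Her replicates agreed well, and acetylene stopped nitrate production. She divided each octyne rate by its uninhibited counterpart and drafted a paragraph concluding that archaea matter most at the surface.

The conclusion is premature, because nothing here shows that octyne stopped the bacteria. Replicates can share a bias, and the acetylene control establishes only that acetylene works. In sediment, bacteria can keep a substantial part of their activity despite renewed octyne.

Without growth, and with archaea unaffected, her ratio equals a + f(1 − a), where a is the archaeal share and f is the surviving fraction of bacterial activity. A larger f at the surface could produce her entire trend.

She should measure bacterial and archaeal amoA in the frozen mud from every treatment. If bacterial copies rose under octyne while nitrate accumulated, inhibition was incomplete, assuming these bacteria grow only by oxidizing ammonia. She should then fit a two-group growth model to nitrate and gene counts from all treatments together, estimating f separately for each depth. Integrating each group's uninhibited rate gives its share.

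Until then, her paragraph should say "octyne-resistant nitrification, which may include bacterial activity" and make no claim about archaea and depth.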